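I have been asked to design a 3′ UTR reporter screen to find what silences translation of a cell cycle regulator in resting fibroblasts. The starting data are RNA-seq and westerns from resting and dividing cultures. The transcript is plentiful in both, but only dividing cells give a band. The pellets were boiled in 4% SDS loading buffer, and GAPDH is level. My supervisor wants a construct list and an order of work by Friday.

The whole screen assumes that the blank lane reflects translation, yet I do not know how much protein the buffer recovers. SDS lysis can make low expression look like none, however level GAPDH is.

My schedule therefore starts with paired, equal pellets from resting and dividing cells. I will lyse one of each pair in our buffer and the other with 300 mM NaCl included, sonicate and heat them alike, and compare equal cell equivalents on one unsaturated blot. The precedent is qualitative and covers only RGC-32, so I cannot assume a gain. If one appears reproducibly, I will switch all samples to salt and check the band by knockdown. Otherwise, our buffer stays.

If resting cells prove to contain a little protein, proteasome inhibition and a cycloheximide chase come next, using the better buffer and a short-lived control. Rapid turnover would send me toward degradation instead. Scarce, stable protein that does not accumulate would support reduced translation and justify the reporters. I will draft the constructs for Friday but hold the order until then.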